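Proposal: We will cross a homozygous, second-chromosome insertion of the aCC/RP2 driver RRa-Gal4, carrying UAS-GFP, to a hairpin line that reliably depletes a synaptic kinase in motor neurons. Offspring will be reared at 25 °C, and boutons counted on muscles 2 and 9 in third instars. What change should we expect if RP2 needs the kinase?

Review: A feeble hairpin is the usual objection, but yours is proven in motor neurons. My concern is that the tool's reach is taken on reputation. Cells that it misses keep working, so their need for a gene is underestimated. In mouse hearts soon after infarction, a reporter for activated fibroblasts misses most of them, probably because it lags behind the protein.

Here RP2 may be missed, leaving normal counts even if the kinase matters. In third instars, one copy of the third-chromosome RRa driver-GFP recombinant can label only aCC, on muscle 1, while two add RP2, on muscles 2, 9 and 10. Labs disagree, and for your insertion this is only a suspicion. Treat the outcross as aCC-only until tested. Bring the driver in from both parents, compare one-copy and two-copy larvae stained for GFP and HRP, and confirm depletion in RP2 before counting.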